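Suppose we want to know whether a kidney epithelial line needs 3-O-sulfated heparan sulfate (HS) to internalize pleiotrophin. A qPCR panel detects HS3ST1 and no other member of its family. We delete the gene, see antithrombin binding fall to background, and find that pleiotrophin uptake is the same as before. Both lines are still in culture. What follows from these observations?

The usual reasoning treats the knockout as free of 3-O-sulfate and declares the modification unnecessary. Its flaw is that neither check measures total 3-O-sulfation.

Write the parental total as T = A + B, where A is the HS3ST1-dependent, antithrombin-binding material and B is every other 3-O-sulfated structure. Lost staining indicates that A is near zero, but sets no limit on motifs antithrombin cannot recognize. Nor does qPCR limit B, since products can be present without detectable transcripts. Unchanged uptake thus shows that A is dispensable and leaves B untested.

B need not be small. Something like three-quarters of the measured total can remain. The evidence for that size is narrow and the remainder's source is unknown, so we need our own measurement, whose steps follow from the sample.

1. HS is attached to proteins, so digest about four million cells per genotype with protease.
2. Purification loses material, so add a carbon-13-labeled recovery standard before anion exchange and desalting.
3. Motifs can change independently, so add carbon-13-labeled 3-O-sulfated oligosaccharide standards covering several. Digest with heparin lyases I and II, then add labeled disaccharide standards.
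4. Many 3-O-sulfated sites survive as tetrasaccharides, so derivatize with 2-aminoacridone and measure both fragment sizes by LC-MS/MS.
5. A native fragment and its labeled counterpart share a response factor k. Since area = k × amount, k cancels, giving native amount = (native area / standard area) × standard amount.
6. Express each species as a share of measured HS, then compare each 3-O-sulfated species and their sum between genotypes. Check recovery and N-, 2-O- and 6-O-sulfation, since shifts could confound the comparison.

Our conclusion extends only to structures that disappeared, and those outside the panel remain unmeasured. Without these measurements, we can say only that pleiotrophin uptake does not require HS3ST1-dependent, antithrombin-binding HS.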